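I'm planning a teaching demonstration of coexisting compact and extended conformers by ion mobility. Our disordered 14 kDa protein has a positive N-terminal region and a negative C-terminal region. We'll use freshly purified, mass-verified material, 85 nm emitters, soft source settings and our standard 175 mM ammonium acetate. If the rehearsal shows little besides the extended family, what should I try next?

Many would suspect that the protein had lost an end to proteolysis, but fresh material of verified mass answers that.

Think instead about what the standard recipe supplies in bulk. An ingredient that is always there escapes attention, although at high concentration even its slight effects can erase a signal. Microscopists meet this when a salty buffer that suits one family of cell wall antibodies gives faint staining with another, probably by weakening binding. The target looks scarce when it isn't.

Your equivalent of that binding is the pull between the positive and negative regions. The buffer screens it, depleting the compact family before the sample leaves the tip. Your class could come away believing that this chain is always extended.

Try 20 mM ammonium acetate next. For a protein compacted in this way, greater ionic strength means higher charge states and more extended ions, even with a volatile buffer. Resist adding NaCl to tighten the ions, because expansion in solution exceeds anything that sodium adducts give back. Rehearse at 20 and 100 mM with the same emitter size and settings. Normalise each charge state's cross-section distribution, weight it by its share of the intensity, and add them together. The 20 mM sample should show the larger compact family for your demonstration.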